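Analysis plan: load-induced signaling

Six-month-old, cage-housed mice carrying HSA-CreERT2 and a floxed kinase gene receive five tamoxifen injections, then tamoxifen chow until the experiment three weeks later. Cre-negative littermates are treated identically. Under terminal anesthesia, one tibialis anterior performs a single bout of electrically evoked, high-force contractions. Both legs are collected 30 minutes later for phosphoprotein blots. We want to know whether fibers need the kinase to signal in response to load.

Keep the dosing schedule, confirm protein loss, and attribute genotype differences in the stimulated-minus-rested response to deletion in fibers. Ongoing tamoxifen becomes a concern during days of overload, when satellite cell progeny differentiate, turn on the HSA promoter and may lose the gene before fusing. Reports of that effect are mixed, so check sorted progenitors for recombination if a chronic loading arm is ever added. Here, dosing takes place in undisturbed adult muscle, and 30 minutes is far too short for satellite cells to differentiate. No washout is needed.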